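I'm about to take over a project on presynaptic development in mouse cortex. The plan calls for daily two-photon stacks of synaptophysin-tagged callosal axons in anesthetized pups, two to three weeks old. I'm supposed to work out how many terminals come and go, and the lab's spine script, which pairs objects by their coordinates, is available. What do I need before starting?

The script assumes that anything surviving stays put. Most of these puncta do, but some move, split or merge in minutes, and one that wanders outside the search radius gives me two false events. Could I keep just the big ones? That might help, but they can move too.

So I need recordings in which I can see what became of each punctum. I'll book 30-minute sessions at both ends of the age range, with stacks every 30 seconds at 1 µm spacing. The script gets only the first and last stacks, while I track everything between in 3D. Collective shifts or flicker will send me back to registration or detection. If the script invents negligible turnover, I'll make sure that holds for several hours before trusting it overnight.

If it fails, or I can't get movies, the daily stacks still give net change. I'll keep volume and settings fixed, drop sessions with bone regrowth or changed mean punctum intensity, and average count/volume in three-day bins. Then I'll plot each field and report 100 × (D₂ − D₁)/D₁ between bins.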